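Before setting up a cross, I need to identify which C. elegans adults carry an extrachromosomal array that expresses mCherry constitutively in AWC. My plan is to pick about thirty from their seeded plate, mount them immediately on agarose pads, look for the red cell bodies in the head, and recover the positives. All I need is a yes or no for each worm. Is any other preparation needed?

Your plan is fine as it stands. Coming directly off food matters when the measurement is AWC's calcium rise after an odor is removed. In some labs, though not all, freshly fed adults lack that response, so people making those recordings should compare fed and starved worms on their own equipment. You are looking for a constitutively expressed fluorescent protein, which is visible whether or not the neuron responds to an odor. A spell on a food-free plate would add nothing to your answer.

Mount a few worms at a time so that none stays long under the coverslip, and carry over as little bacteria as you can. Find the head in transmitted light, switch to the red channel, and focus through both sides near the nerve ring. Arrays can be mosaic, so a carrier may have only one labeled cell. A nontransgenic adult is a useful reference for background fluorescence.

Pick straight from the lawn, score at once, and return the positives to a seeded plate for your cross.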